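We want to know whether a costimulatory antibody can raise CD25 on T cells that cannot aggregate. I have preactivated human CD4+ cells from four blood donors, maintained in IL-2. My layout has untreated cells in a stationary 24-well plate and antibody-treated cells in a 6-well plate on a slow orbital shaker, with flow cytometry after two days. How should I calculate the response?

Run untreated and treated cells both on and off the shaker, all in one plate format. Days of gentle motion can reduce surface CD25 and ICAM-1 on activated CD4+ cells even with IL-2 present. Your antibody could lift CD25 from that lowered baseline and still look inactive beside a stationary control.

Divide each donor's activated pool among the four conditions at equal volume and density. Stain both markers at the split and at 48 hours, recording intensity across all live singlets, since cells can dim without turning negative. Confirm that shaking reduces aggregates and preserves viability.

First calculate log2(shaken/static) for untreated cells, expecting values below zero. Then calculate log2(treated/untreated) separately for each motion condition and compare those responses within donors.

Findings vary between labs, and the drop may be smaller with orbital motion and matched plates, so let your untreated wells establish its size. If the baseline falls, any difference in response reflects motion, contact and activation together. LFA-1 blockade in static wells would give you a separate test of contact.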